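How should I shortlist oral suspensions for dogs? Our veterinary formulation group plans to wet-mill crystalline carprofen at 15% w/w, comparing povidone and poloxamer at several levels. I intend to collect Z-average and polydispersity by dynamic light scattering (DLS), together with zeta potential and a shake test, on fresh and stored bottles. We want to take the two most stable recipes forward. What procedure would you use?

The usual first move is to sort the recipes by size and keep the two that change least. That can select a batch containing large crystals, because DLS mostly reports the prevailing nanoparticles.

Concentrated azelaic acid in hypromellose and chitosan grows micron-sized needles while all four of your measures look acceptable. In that system, batches below about 400 nm usually have needles immediately, and warm storage affects coarser ones too. This has not thereby been shown for carprofen, and the size threshold may not transfer, but any concentrated crystalline drug needs screening.

1. Save some unmilled suspension and photograph it under an optical microscope, so you can recognise the starting crystals.
2. Mill with continuous cooling, following size reduction by DLS. Light microscopy cannot size the main nanoparticle population well.
3. Redisperse each fresh batch and place a thin, undiluted film on a sealed slide. Dilution could dissolve the crystals you are seeking. Examine it at 200× and 500×, and save images.
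4. Take your planned baseline readings, then store sealed portions for ten days at room temperature and 40 °C.
5. Repeat the microscopy and readings on both portions. Compare with the unmilled and day-zero pictures to distinguish new needles from leftovers.
6. Reject any batch with needles longer than 2 µm, however good its numbers are. This is the step that most affects your shortlist. It tells you that needles are present, without telling you why.
7. Remake failures under gentler, cooler conditions and screen them again. For azelaic acid, 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm with cooling prevent needles for ten days at room temperature. For your drug, that is a starting point to test.
8. Rank the passing batches by DLS drift and redispersibility, which catch aggregation and caking.

Take the best two into longer storage to establish shelf life, and include microscopy at every sampling date.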